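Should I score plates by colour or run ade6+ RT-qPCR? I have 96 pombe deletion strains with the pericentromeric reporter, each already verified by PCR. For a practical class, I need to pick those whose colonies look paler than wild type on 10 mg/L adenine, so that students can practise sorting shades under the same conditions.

Best answer: Mislabelled library strains are the common worry, but your PCR checks settle that.

This resembles choosing mutants by a visible proxy, which misleads when something besides the process of interest changes the appearance. In silencing screens, pinks are poor candidates, probably because many deletions affect pigment alone, so growth without adenine makes the better shortlist.

For that to hurt, however, you must be inferring silencing from colour. You only need colonies that look pale. Some of yours may well have normal silencing, and they will serve the class just as well.

Go with colour. Plate the strains beside wild type under the classroom conditions, and keep a good spread of shades.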